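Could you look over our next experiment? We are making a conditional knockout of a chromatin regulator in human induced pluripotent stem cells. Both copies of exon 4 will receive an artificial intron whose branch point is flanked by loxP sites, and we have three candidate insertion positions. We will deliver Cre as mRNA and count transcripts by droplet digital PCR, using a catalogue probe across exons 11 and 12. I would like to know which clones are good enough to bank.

Ordinarily one banks clones whose catalogue counts match the parental line, but that probe also counts defective RNA. The inserted donor can splice directly to exon 5, removing the back of exon 4. This can affect some transcripts in untreated cells and, since Cre spares the donor, essentially all in an affected clone afterwards. I would proceed as follows.

First, pick a position where the number of exon 4 bases behind the insert is not a multiple of three. Confirm that their removal produces an early stop, since an in-frame deletion could leave working protein.

Next, order a probe spanning the back of exon 4 and exon 5. This is your deciding measurement. Run both probes on parental, untreated and Cre-treated cells, divide by reference transcript counts, and express each as a percentage of parental. A lower percentage at the new junction points to skipping.

Finally, amplify from exon 3 into several downstream exons, sequence even faint bands, and blot for protein.

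Experience in human cells is mixed, and the rate across genes is unknown, so let your own clones' measurements decide.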